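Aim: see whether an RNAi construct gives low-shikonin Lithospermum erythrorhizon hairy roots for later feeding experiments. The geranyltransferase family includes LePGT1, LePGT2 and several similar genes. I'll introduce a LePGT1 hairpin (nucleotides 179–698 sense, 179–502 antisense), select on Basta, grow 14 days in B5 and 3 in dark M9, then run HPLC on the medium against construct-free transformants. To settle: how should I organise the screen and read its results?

A hairpin with a roughly 320-base stem could also silence LePGT2 and other close relatives. That would matter if you were assigning function to LePGT1, but you want low-shikonin roots, and silencing additional geranyltransferases would probably help. Just avoid calling the lines LePGT1-specific.

Basta carryover deserves a thought because it can raise ammonium, which suppresses shikonin, and your controls cannot share the selection. Resistant roots should detoxify it, however, and growing everything without Basta for the B5 and M9 stages makes an appreciable effect unlikely.

The screen should work as planned. Take perhaps 20 independent, PCR-confirmed lines and several independent control lines, match the inocula, and rinse off the ammonium-containing B5 before transfer to dark M9. Extract the whole medium, including suspended pigment, and sum shikonin and its esters per root mass, checking that the controls have induced well. Expect a range from nearly normal to strongly depleted. Keep healthy lines well below the control range, confirm reduced LePGT1 transcript and low pigment in the roots themselves, and retest after subculture. The best two or three will suit feeding experiments, with precursors downstream of the geranylation step being the ones expected to restore pigment.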